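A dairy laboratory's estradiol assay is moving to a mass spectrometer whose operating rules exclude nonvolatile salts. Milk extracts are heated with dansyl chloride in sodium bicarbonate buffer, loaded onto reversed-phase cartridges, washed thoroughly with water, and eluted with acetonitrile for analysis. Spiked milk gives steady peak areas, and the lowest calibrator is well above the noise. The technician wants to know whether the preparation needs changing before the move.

No change is needed. A replacement base is called for when buffer from the reaction would otherwise reach the electrospray source, as happens when the mixture is injected directly. In that situation, quinuclidine in acetonitrile is the first choice for sulfonylating estradiol. DMAP tends to give less product with sulfonyl chlorides, even though it is effective with the activated aryl fluoride MPDNP-F.

Here, the cartridge cleanup follows the reaction. The water wash carries away the sodium salts while dansyl estradiol stays on the sorbent, so the injected solution already meets the instrument's rules.

Keep the bicarbonate buffer and transfer the assay in the ordinary way.

1. Prepare blanks, calibrators, and spiked milk by the existing procedure, including the full water wash.
2. Tune the new instrument on the derivative, and confirm its retention time.
3. Check that absolute areas are reproducible and that controls return their expected concentrations.
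4. Assess ion suppression and establish the quantification limit in milk, because both can differ between instruments.

Resume routine testing when these results meet the laboratory's acceptance criteria.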